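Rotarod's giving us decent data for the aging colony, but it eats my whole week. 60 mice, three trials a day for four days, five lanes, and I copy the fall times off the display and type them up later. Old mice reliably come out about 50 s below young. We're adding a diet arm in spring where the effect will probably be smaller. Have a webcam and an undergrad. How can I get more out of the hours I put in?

Cut testing days first. Reanalyze your existing data using only days one and two. If the age gap relative to its SD holds up, and learning isn't your question, you can halve the work.

Train the undergrad to run sessions blind to diet, with each handler testing a balanced share of every group. Rotate three sets of five mice so the rod stays busy during their 15 minute rests. Enter times straight into a prefilled spreadsheet, or use the machine's data export if it has one. Keep the webcam for checking disputed falls and passive rotations. If rotations are common, keep timing to the fall and have the undergrad also log first rotation time and rotation count, since age or diet could affect holding on rather than walking.

Spend the saved hours on more mice in spring, since extra trials give diminishing returns. Detecting 25 s with an SD of 40 takes about 40 per group. Record weights too, because diet can change latency through weight alone.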